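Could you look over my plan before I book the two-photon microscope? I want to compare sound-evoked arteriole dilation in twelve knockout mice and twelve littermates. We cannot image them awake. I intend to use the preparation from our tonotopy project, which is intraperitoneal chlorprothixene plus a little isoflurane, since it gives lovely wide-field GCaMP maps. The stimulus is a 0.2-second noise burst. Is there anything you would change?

The chlorprothixene is what catches my eye. It can almost eliminate arteriole dilation while leaving wide-field calcium maps looking healthy, so both genotypes could appear equally unresponsive. A longer sound will not rescue the response, and the effect may persist alongside isoflurane.

Drop the injection. Induce briefly, hold every mouse at about 1% isoflurane, and wait for resting diameter to settle. Expect dilation to be later than in awake animals, but at least as large. Stay below roughly 1.5%, above which responses reportedly shrink.

Find the responsive cortex, separate arteries from veins, and match vessel size and depth between genotypes. Start with 2 seconds of 80 dB white noise, and let anaesthetised pilots determine your peak window and trial spacing. From trial averages, compute 100 × (peak − baseline) / baseline, and report resting diameter, onset time and peak time too.

The evidence is thin and other labs' results vary, so check in a few littermates that sound produces clearly more dilation than silence before committing your knockouts.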